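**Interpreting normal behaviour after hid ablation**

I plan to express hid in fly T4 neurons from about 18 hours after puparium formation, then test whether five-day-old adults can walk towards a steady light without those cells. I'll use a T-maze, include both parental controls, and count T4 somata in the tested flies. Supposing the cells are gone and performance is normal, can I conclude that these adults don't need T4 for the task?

**Best answer**

A null result after a supposedly total removal invites caution, because anything the tool missed might be doing the work. Tracing in mouse cortex has a comparable trap, where small injections miss the oldest neurons and their lack of label gets them misclassified. With hid, about half the T4 membrane signal can still be present two days after onset, possibly enough to guide developing neighbours.

For that to mislead you, though, your claim would have to concern a time before removal finished. Yours concerns adult performance, and you will count cells in the very adults that performed. Membrane that lingered in the pupa can't carry signals in the maze. So yes, those flies would be doing the task without T4. Run it with your present driver and the adult counts as planned.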